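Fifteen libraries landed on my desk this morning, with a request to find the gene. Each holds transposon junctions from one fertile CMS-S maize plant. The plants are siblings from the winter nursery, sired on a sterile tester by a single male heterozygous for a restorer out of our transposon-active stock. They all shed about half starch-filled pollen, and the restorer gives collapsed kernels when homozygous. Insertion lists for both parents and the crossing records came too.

Before writing a filter, I should think about how these plants were made. Half the father's pollen lacked his restorer and was due to abort. Any of those grains that gained a new restorer could rejoin the competition, and there are many genes to hit. So I may have fertile siblings that really lack the insertion I want, however deeply we sequence.

First, I need the cost of insisting on all fifteen. It is 1 − (1 − e)^15, where e is the exception rate. That rate is not well established, so I will try 0.05. I would discard the right gene about 54% of the time.

Second, I want the smallest allowance with binomial retention above 95%. One absence gives about 83%, and two give about 96%. My first pass will keep father-specific insertions seen in at least thirteen plants. An unlinked heterozygous one passes with probability 121/32,768, under half a percent. This is the decision that matters most, because I will never follow up a gene I have already thrown away.

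Third, I will rank by concordance without letting a perfect score eliminate the runners-up. If I add later generations, I will check the records and treat absence throughout one branch as a single possible event.

Fourth, I will genotype a bigger family and update e. Each fertile noncarrier gets a repeat PCR and a cross with a known CMS-S heterozygote. A normal ear points to a nonallelic restorer and does my candidate no harm. An ear with about half collapsed kernels means allelism without the insertion, which is real evidence against it.

Fifth, I will split linked candidates by pollinating a carrier with a normal-cytoplasm nonrestorer and scoring recombinants for roughly 50% filled pollen.

Finally, I need independent alleles that restore fertility and fail to complement the kernel defect. A 5′ untranslated region insertion with no phenotype would settle nothing, since the gene might still work.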